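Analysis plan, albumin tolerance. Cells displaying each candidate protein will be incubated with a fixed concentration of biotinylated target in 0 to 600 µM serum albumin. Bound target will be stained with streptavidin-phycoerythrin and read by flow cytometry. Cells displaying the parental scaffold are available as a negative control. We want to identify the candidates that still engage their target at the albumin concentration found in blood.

At every albumin concentration, we will also stain cells displaying an unrelated protein that binds the same target but not albumin. Its curve will define no competition. Concentrated albumin can brighten target binders while non-binders stay at background, so subtracting the parental scaffold leaves the effect in place, and a flat candidate curve could hide partial competition.

A rise shared with this reference will be reported as retained binding. A fall while the reference holds or rises will suggest competition. Evidence for the rise is limited, so the reference will also establish whether it occurs here.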